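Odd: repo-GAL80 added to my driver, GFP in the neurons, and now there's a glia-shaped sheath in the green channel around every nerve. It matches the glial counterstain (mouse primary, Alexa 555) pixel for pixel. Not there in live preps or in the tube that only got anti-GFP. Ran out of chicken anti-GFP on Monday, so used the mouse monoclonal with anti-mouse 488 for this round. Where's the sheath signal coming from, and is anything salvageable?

The sheath is almost certainly your anti-mouse 488 binding the mouse glial primary. With two mouse primaries, both secondaries can label both targets, which explains the perfect match and the clean live and anti-GFP-only samples. It gives you no reason to doubt repo-GAL80.

The 555 channel may also contain neuronal signal, and the stained samples can't be reliably unmixed. You can still use them for gross anatomy and for neurons clearly separate from glia, but not for colocalization or to show that glia lack GFP. Your anti-GFP-only tube is good as it stands.

For the next round, in order of preference:

1. Use chicken or rabbit anti-GFP with cross-adsorbed secondaries, or a dye-conjugated GFP nanobody.
2. If you need to stain today, omit anti-GFP and anti-mouse 488, and image native GFP alongside the 555 counterstain. It often survives a 20-minute formaldehyde fix, provided you avoid methanol.
3. If the two monoclonals are different isotypes, such as IgG1 and IgG2a, use isotype-specific secondaries on fresh tissue.

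To confirm it, stain a sample with the glial primary and both secondaries, leaving out anti-GFP. The green sheath should still appear. Scan sequentially, and check that it remains with the 555 excitation off, which excludes bleed-through.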